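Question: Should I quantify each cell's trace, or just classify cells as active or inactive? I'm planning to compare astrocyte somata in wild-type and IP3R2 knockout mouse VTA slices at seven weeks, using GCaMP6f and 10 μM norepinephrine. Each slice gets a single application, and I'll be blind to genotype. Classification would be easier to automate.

Best answer: People will mention desensitization from repeated dosing, but you only dose once. Think instead about applying a cutoff to something that your manipulation may merely reduce. Everything above a cutoff gets the same label, so a large drop is invisible until it crosses the line.

Your cutoff would sit just above baseline noise, and knockout VTA somata can clear it comfortably, probably thanks to other IP3 receptors. Around 90% may qualify as active, against almost all wild types, so you would miss most of the genotype effect.

Quantify the traces. Take F0 before the drug, then measure maximum ΔF/F0 and area for one minute from onset. Inspect shape as well, since knockouts can replace large oscillations with a plateau roughly one third as high. Skip peak frequency, because their peaks don't separate reliably.

These expectations have narrow support, and wild-type results conflict between labs for no established reason, with even 40 μM sometimes appearing ineffective. Before reading anything into the knockouts, verify that your own wild-type somata respond, and try hippocampal astrocytes as a positive control if they don't.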